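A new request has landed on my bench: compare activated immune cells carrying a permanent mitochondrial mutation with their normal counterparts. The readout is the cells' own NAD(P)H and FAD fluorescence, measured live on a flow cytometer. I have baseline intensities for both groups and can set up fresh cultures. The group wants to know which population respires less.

I must first test whether NAD(P)H rises after oligomycin, titrated around 10 µM and read to a plateau. Respiring cells brighten, whereas deficient cells hardly change. Baseline FAD/(NAD(P)H+FAD) cannot settle this: acute inhibition lowers it, yet a lasting defect can raise it by holding NAD(P)H near resting levels. I will therefore include resting cells of both genotypes and allow 45–60 minutes in media with and without glucose. The reversal comes from mouse B cells, and results elsewhere conflict, so I will verify my interpretation against oxygen consumption.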